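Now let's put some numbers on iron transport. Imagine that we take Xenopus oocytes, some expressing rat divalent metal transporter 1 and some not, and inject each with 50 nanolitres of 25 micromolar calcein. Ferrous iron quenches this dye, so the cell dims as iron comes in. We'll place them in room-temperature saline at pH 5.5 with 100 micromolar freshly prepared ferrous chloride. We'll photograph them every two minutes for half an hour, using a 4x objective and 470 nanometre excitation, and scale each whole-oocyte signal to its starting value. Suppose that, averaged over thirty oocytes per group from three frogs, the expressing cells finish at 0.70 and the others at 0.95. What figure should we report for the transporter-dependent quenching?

Start with the iron in the bath. It could oxidise and become unavailable, but fresh ferrous iron at pH 5.5 oxidises slowly compared with your half hour, and 100 micromolar is well above the transporter's half-saturation. That pH also supplies the protons that drive uptake. Once inside, some iron binds calcein, while some goes to other ligands or storage. Your roughly 1.25 picomoles of dye therefore reports only part of the influx, which limits conversion to an iron flux but leaves the quenching measurement valid.

The dye can also lose signal by bleaching or leakage. Sixteen exposures through a 4x objective should bleach little, and both groups receive the same light. Your non-expressing cells show that bleaching, leakage and native iron entry together cost only 5%. Bleaching would have to be about six times greater in the expressing cells to explain their loss, and there is no good reason for that.

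Finally, the light reaches the camera mainly from the outer cytoplasm, because yolk and pigment obscure the interior. That applies to both groups, and scaling each cell to its starting value largely removes differences in loading and brightness.

I would report transporter-dependent quenching of 0.95 minus 0.70, or 25% of the initial fluorescence at 30 minutes, with both group values alongside. If you treat the background loss as multiplicative, 1 minus 0.70/0.95 gives about 26%, which is practically the same result. Just state which convention you used.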